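A clone that dominates a culture can almost vanish from its sequencing results. Clones are counted by the DNA flanking an inserted vector, and all reads from one clone share that flank. They can fail a strict identity cutoff together, possibly because the flank differs from the reference, leaving other clones inflated.

What I take from this reading is that a filter's mistakes needn't be scattered. They can fall on one whole group, while the remainder still adds up to a convincing 100%.

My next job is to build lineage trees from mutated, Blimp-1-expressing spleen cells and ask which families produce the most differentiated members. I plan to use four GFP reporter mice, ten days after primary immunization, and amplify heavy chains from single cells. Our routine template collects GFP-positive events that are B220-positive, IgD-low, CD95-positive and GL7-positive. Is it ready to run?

Here too, one compulsory test comes before any counting, so cells sharing a reason to fail it will drop out together. GL7 corresponds to the identity cutoff. Cells apparently shed this marker as Blimp-1 climbs, so my trees would lose advanced members, and I could mistake a productive family for a stalled one.

The analogy doesn't tell me which rejects deserve rescue. That is a fact about these spleens: among cells with little GL7, the GFP-bright ones are mutated, whereas the dim ones are mostly germline.

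So I'll revise the template to plot GL7 against GFP, collecting GL7-positive dim, GL7-positive bright and GL7-low bright cells. I'll leave out GL7-negative dim cells and conventional plasma cells, and index-sort so that recorded B220, CD95 and CD138 can refine the plasma cell boundary.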